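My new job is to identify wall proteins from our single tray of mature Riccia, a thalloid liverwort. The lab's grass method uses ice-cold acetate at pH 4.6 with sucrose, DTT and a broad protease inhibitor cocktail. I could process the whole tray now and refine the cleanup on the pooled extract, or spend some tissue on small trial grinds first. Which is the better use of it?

Proteolysis is the obvious fear, but the cold and the cocktail already address that. What bothers me more is committing all my material to a step whose antioxidant is ill suited to the pH. Oxidation starts as cells open, and if its products become fixed to proteins, later purification comes too late.

Marchantia goes very dark in this sort of buffer, probably because wall phenolics oxidize while acid keeps DTT largely unreactive. Gel filtration leaves the colour in. Riccia may or may not behave like its relative, and measuring total phenolics won't tell me. If it does, I could spend the tray on an extract whose proteins are hard to identify.

So I'll do trial grinds on the oldest thalli. Two portions will get 20 mM DTT and 1% polyvinylpolypyrrolidone. One will also get what works for Marchantia, 10 mM of the acid-active reductant TCEP, added beforehand with the pH corrected to 4.6. If that portion is clearly lighter and gives sharp bands, the remaining tissue gets TCEP from the start.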